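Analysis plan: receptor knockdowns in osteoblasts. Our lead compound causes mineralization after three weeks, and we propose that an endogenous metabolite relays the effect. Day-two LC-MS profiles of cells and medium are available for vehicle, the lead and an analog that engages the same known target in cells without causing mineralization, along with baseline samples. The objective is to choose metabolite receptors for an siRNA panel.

Receptors will be selected only after a metabolite reproduces mineralization. Choosing them from the most elevated cellular metabolites would favor incidental drug responses and overlook an exported ligand whose cellular pool shrinks.

**Filtering.** Medium components and vehicle-shared changes will be removed. Significant changes of either sign will remain.

**Primary ranking.** Following ANOVA and Tukey's test, tier A will contain metabolites for which the lead differs from both analog and vehicle, with the analog resembling vehicle. Tier B will contain other lead–analog differences, and tier C shared responses. Fold change will not determine tier.

**Medium evidence.** All candidates will be reintegrated from raw files by mass and retention time without an intensity cutoff, since dilution can defeat peak picking. Extracellular gains will raise priority, including for cellular decreases. Undetected candidates will stay eligible.

**Decision.** The exact leading molecules will be titrated for mineralization and viability. Confirmed hits will define the panel.

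**Limits.** This prioritization has little validation. Any claim of secretion will require precursor tracing and exclusion of leakage from damaged cells.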